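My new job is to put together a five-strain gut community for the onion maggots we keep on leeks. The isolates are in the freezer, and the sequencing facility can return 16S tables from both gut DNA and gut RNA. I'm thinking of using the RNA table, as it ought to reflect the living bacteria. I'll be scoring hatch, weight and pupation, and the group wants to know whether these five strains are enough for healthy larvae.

If I rushed this, I would report that the five strains are inadequate when the fault lay in my proportions. Onion maggots on an RNA-based mixture survive at around a quarter of the natural rate, and even germ-free larvae do better. The very same strains support normal survival at DNA-based ratios. I would also be falsely reassured at first, because the eggs hatch normally either way.

So the DNA table is the one I need. I'll rescale my five genera to sum to 100%, grow each isolate on its own, and suspend each at 10^7 CFU/mL in PBS. The percentages then become volumes, and every 100 sterilized eggs get 1 mL of the blend.

Not every lab sees the same thing when it compares DNA and RNA, so I want our own larvae to confirm the blend. A natural-community group will show what healthy looks like, and a germ-free group will let me tell harm from a missing benefit. If survival or weight lags behind the natural group, I'll revisit the ratios or membership. If both match, I'll report that these five are enough.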